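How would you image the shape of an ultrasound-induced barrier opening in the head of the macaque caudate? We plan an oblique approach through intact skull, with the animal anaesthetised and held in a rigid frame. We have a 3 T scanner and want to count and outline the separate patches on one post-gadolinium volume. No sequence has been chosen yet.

Motion often spoils fine outlines, but anaesthesia and the frame should take care of it. The harder part is that your targets are small bright spots, and so are other things in the image. While an indicator is circulating, each vessel cut in cross-section resembles a little deposit, and true deposits may be too dim to stand out from normal tissue differences.

The skull can break your opening into just such faint patches. MPRAGE may lose them in its gray-white contrast and give too low a count. FLASH offers a more uniform backdrop, but its vessels could make the opening seem more fragmented than it is.

You want subdued tissue contrast and dark flowing blood together, which T1-SPACE (3D variable-flip-angle turbo spin echo) provides. Enter TR 700 ms, TE about 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view. Inject 0.1 mmol/kg and search the entire beam path, including the putamen.

Labs disagree about the benefit, so check it against a post-contrast gradient echo scan in your first sessions, alternating the order. Make sure the large vessels really are dark, and follow each candidate through three planes to exclude slow veins and choroid plexus before counting it.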